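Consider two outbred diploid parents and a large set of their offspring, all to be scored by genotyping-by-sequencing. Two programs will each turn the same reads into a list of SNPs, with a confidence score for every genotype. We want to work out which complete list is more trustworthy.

Parents sharing one homozygous genotype produce no heterozygotes, so scattered miscalls create SNPs with heterozygosity below 0.2. Comparing only segregating markers excludes these, hiding what in cassava can be a thirtyfold excess for Tassel 3 over GATK.

Therefore remove fixed non-reference sites and classify everything else. Heterozygosity above 0.8 implies AA×aa. Intermediate values imply AA×Aa or, with minor allele frequency above 0.37, Aa×Aa. Count calls each cross forbids, a yardstick untried against independent genotypes, at equal numbers of segregating calls. Where low-heterozygosity SNPs abound, discard them or switch callers and recount.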